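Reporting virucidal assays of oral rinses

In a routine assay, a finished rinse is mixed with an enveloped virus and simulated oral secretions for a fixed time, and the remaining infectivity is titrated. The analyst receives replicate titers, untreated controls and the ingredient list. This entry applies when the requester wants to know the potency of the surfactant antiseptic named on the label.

Excipients with no activity of their own can suppress an antiseptic, sometimes by whole log units. Repeating the product assay will not expose this.

1. Look for aromatic or hydrophobic anions, because they may hinder cationic actives, as benzoate does cetylpyridinium chloride (CPC). Judge molar excess with mM = 10,000 × percent (w/v) / molecular weight.
2. Assay the active alone, then with individual suspects, alongside product and vehicle. Match concentration, pH, soil and time. Only this step isolates potency.
3. End exposure promptly and check recovery and cytotoxicity, which bound the readable range.
4. Determine log10(control titer / treated titer) against identically processed controls. An excipient that lowers it beyond replicate variation is antagonistic. Dilute or shorten exposure when both treatments reach the detection limit, which conceals differences.
5. Reconstruct the rinse, since any unexplained gap suggests additional interactions or a different active concentration.

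Without these comparisons, credit the formulation only, noting that rinses containing benzoate probably understate CPC. The supporting evidence is sparse and in vitro, so measure the loss each time.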